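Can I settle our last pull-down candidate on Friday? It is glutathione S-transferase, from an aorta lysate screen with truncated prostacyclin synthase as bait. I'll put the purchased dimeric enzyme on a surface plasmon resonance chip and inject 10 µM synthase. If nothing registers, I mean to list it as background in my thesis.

Expect that blank, and keep the chip. Immobilized commercial glutathione S-transferase binds this synthase only following a short pH pulse that takes away half the surface signal. Pulse it, return to running buffer, check that half remains, and inject 0.1–1 µM synthase. Because acid might simply make it sticky, treat an unrelated dimer identically and also inject an unrelated protein. If only your pair gains dose-dependent binding, test a properly folded monomer produced without pulsing. List that monomer as a direct partner in vitro if it binds specifically.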